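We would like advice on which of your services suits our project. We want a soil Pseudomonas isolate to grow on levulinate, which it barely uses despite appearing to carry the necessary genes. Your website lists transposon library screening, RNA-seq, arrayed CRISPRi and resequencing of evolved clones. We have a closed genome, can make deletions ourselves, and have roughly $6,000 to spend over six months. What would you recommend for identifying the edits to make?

I would evolve the isolate on levulinate in your own lab and use our resequencing of evolved clones. Weak growth gives you an easy selection, and apparently intact genes suggest a problem with regulation or uptake. The fix may well be a promoter or activator point mutation, which evolution can find and knockout or knockdown screens usually cannot.

1. Spend two weeks checking growth in minimal medium with 5, 10, 20 and 40 mM levulinate, neutralized to pH 7. Compare your genes with the lva operon and its activator lvaR in P. putida KT2440, a useful positive control. Test propionate too, since the pathway yields propionyl-CoA.
2. Run six to eight independent lines for six to ten weeks at 30 °C and the best tolerated concentration, transferring 1:100 once turbid and freezing samples weekly. If growth is too weak, add 1 to 2 mM succinate and then withdraw it. Also plate dense cultures on levulinate agar, which may give mutants within two weeks.
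3. Purify improved clones and retest them after growth without levulinate. Send one or two per line, plus the ancestor, for sequencing at about 50-fold coverage or better.
4. Use the remaining months to rebuild mutations in genes hit in several lines, singly and then together. Your deletion method should work if it uses allelic exchange. Recreate the exact allele, because deleting an activator would have the opposite effect.

I would provisionally allow $2,000 for sequencing and $1,500 for strain construction, holding the rest in reserve, subject to a quote.

RNA-seq is the best use of that reserve if evolution stalls or the mutations are hard to interpret. Compare triplicates with and without levulinate, and replace the pathway promoter if the genes stay silent.

Transposon screening is useful if repression looks likely, or once you have a good grower and want to know which genes it needs. In a poor grower, even the top repressor hit may grow little alone. If related substrates or neighboring operons support a weaker hit, build both single deletions and the double together, in case they control different steps. Arrayed CRISPRi suits a shortlist that includes essential genes.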